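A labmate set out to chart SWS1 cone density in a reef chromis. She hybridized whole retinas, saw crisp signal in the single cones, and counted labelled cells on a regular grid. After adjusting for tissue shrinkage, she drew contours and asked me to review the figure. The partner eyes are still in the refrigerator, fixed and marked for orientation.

This figure could understate density and put the peak in the wrong place. Hybridization apparently dislodges cones unevenly, even where survivors label crisply, and shrinkage adjustment cannot replace them. She should use her slides to confirm that virtually all intact single cones, and only those, express SWS1 in every region. If so, she should count single cones in the unhybridized partner retinas, divide by frame area and redraw the contours. No standard correction exists, so comparing the two maps regionally is how she can gauge her own shortfall.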